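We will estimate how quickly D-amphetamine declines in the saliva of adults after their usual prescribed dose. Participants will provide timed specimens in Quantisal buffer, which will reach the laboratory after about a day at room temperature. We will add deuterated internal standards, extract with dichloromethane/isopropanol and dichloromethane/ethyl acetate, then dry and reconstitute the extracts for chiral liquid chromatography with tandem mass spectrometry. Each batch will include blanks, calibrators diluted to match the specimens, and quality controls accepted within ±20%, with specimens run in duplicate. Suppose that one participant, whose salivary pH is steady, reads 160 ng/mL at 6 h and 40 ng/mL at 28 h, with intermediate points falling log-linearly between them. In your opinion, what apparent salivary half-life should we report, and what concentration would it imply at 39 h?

Let's put the two points on a log axis. Going from 160 to 40 ng/mL is two halvings in 22 hours, and the intermediate points tell us that a single exponential describes that interval. Before using the slope, we should ask whether anything other than elimination could have produced it.

The day at room temperature deserves a look, because the internal standard goes in afterwards and cannot correct for losses in transit. Amphetamine is chemically robust, though, and Quantisal buffer is designed to preserve specimens during shipping, so we expect little loss. Each specimen also waits about the same time, and a common fractional loss lowers the line without changing its slope. Even if the last specimen lost 10% more than the first, the true half-life would be only about 12 hours. We have no reason to expect that much differential loss.

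Salivary pH could matter more, since amphetamine is a weak base that accumulates in more acidic saliva. A drifting pH would change the saliva-to-plasma ratio and distort the slope, but this participant's pH is steady. The matched calibrators take care of the collection dilution, and the log-linear decline gives no sign that continuing absorption is affecting this interval.

We should report an apparent salivary half-life of about 11 hours for this participant, corresponding to a rate constant of about 0.063 per hour, which is reasonable for D-amphetamine in an adult. The 39 h point lies one further half-life beyond 28 h, so we predict about 20 ng/mL. We would label that as an extrapolation, assuming no further dose and the same rate of decline.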